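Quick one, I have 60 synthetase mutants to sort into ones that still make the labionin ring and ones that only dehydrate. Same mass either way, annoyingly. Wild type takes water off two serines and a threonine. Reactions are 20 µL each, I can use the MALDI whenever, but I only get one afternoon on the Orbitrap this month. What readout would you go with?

I'd use iodoacetamide labeling on the MALDI, with mild mercaptoethanol addition on a parallel aliquot. Iodoacetamide finds the free cysteine in mutants that only dehydrate. Mercaptoethanol flags those that may stop at lanthionine, which would otherwise pass as labionin.

Take three 5 µL aliquots and freeze the remainder. Leave one untreated to count dehydrations. Give the second 1 mM TCEP, then 10 mM iodoacetamide at pH 8 for 30 minutes in the dark, adding more if your buffer contains DTT. For the third, start with 10 mM mercaptoethanol at pH 8 for an hour at 37 °C. Desalt on C18 tips before spotting.

Assuming one cysteine and all three dehydrations, expect these patterns:

- Labionin gives no iodoacetamide shift and usually little mercaptoethanol adduct. The ring can activate a Dhb next to its central residue, though, so a correct product may also gain 78 Da.
- Lanthionine gives no iodoacetamide shift but gains 78 Da on its leftover Dha.
- Uncyclized peptide gains 57 Da with iodoacetamide and up to 156 Da with mercaptoethanol.

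Tune the conditions first so that unmodified substrate alkylates completely, and nisin takes up mercaptoethanol while your wild-type product barely does. If wild type labels heavily even with a shorter incubation, sort on iodoacetamide alone and settle ring type by hydrolysis. Label promptly, since free cysteine can cyclize onto Dha without the enzyme at basic pH. Score mixtures against wild type, which may make some lanthionine itself. If the precursor is too large to resolve cleanly, digest off the leader.

Spend the Orbitrap afternoon on LC-MS/MS of wild type, two mutants per class and the most ambiguous cases, about ten samples in all. The labeling is indirect, so confirm any mutant central to your conclusions by scaling up for hydrolysis and GC-MS.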